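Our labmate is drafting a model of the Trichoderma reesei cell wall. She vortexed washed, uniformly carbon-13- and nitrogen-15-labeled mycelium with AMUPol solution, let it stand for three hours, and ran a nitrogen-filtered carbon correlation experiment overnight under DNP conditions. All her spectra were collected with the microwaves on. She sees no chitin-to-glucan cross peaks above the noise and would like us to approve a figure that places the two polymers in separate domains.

The figure is not yet supported. Missing cross peaks are informative only if the experiment could have detected them, and her wall signals may never have been enhanced. Vortexing and standing, for any length of time, can leave intact mycelium with an on/off ratio near 1. Most likely the radical fails to reach the closely packed wall polymers unless it is ground in. Without the roughly 30-fold gain that grinding can provide, her whole night may be worth about a minute on a good sample.

She should first record a microwave on/off pair on the existing rotor. If the wall enhancement is low, she needs a new preparation.

To make it, she should combine about 5 mg of washed, moist mycelium with 50 µL of newly made 10 mM AMUPol in 60:30:10 (by volume) d8-glycerol/D2O/H2O. She must then grind the two together with a pestle for 10–15 minutes, resisting the urge to stop early to spare the hyphae. About 3 mg, still well hydrated, goes into a 3.2 mm sapphire rotor for measurement near 100 K.

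Next she should obtain ε = I(on)/I(off) from otherwise identical carbon cross-polarization spectra, reading the 99–105 ppm anomeric region, and measure the buildup time there too. Values near 30 and 3–5 seconds are the goal, although they are provisional because little is known about how they vary among fungi. Enhancement confined to the solvent means she should regrind. No enhancement anywhere points to the radical or the microwave source.

Because her claim concerns native architecture, she should also confirm that conventional spectra agree before and after grinding. She can then repeat the correlation experiment. If peaks within chitin are strong and contacts to glucan remain absent at a mixing time suited to long-range transfer, she can begin to argue for separate domains.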